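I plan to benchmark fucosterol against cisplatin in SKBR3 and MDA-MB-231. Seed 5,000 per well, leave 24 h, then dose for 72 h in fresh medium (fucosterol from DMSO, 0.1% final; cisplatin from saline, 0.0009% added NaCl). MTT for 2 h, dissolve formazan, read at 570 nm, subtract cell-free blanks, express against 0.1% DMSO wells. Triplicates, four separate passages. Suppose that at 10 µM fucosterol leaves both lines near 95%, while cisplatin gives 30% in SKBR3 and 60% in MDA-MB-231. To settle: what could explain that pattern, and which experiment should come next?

The simplest explanation is that fucosterol has little activity at 10 µM over 72 h, while cisplatin kills or arrests both lines, with SKBR3 the more sensitive. A full dose-response for both compounds should come next.

The cisplatin response shows that the assay can detect a loss of viable cells, and 95% is within ordinary MTT scatter. Could using only a DMSO control skew the comparison? It matches the fucosterol wells exactly. The cisplatin wells lack DMSO, but 0.1% usually shifts the signal by a few percent at most, and their saline adds about 0.15 mM NaCl to medium already containing over 100 mM. Neither could produce gaps of 35 to 65 points. The difference between lines could reflect cisplatin uptake, DNA repair or readiness to undergo apoptosis.

I will run cisplatin from about 0.1 to 100 µM, and fucosterol upwards from 1 µM as far as it stays dissolved. That will give cisplatin IC50 values for each line and show whether fucosterol is merely less potent or inactive throughout its usable range.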